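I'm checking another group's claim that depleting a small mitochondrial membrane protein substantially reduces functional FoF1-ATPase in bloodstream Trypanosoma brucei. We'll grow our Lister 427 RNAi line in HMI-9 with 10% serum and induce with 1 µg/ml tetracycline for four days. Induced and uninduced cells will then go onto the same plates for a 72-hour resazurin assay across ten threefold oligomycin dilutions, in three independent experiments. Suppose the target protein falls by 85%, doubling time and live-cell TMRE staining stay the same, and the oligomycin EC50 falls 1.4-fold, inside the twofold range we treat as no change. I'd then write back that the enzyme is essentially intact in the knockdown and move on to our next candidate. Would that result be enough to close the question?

Your result would show that the cells cope with the knockdown, so I'm asking how much enzyme they could lose and still look like that. Bloodstream forms run FoF1 backwards, hydrolysing ATP to maintain the membrane potential. They need it, but in rich medium they can have considerable spare capacity. Growth and steady-state TMRE can therefore stay flat until activity drops below a threshold, and their agreement adds little because both depend on that same threshold.

Oligomycin is the better test, since losing reserve should sensitise the cells. Could the assay mute that? Serum binds this lipophilic drug, but a similar free fraction in both arms largely cancels in the ratio. Resazurin reports metabolism as well as cell number, but normalising each curve to its own untreated wells handles a baseline difference. Tetracycline can affect mitochondrial translation in other systems, though 1 µg/ml is routinely tolerated by these cells. Its intended effect does have to last, however. If it is diluted out at plating, the protein could recover during the 72 hours, and your 85% would no longer describe the cells being assayed.

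Even with induction maintained, I can't convert an EC50 into an amount of enzyme. Three-day killing depends on drug uptake, binding kinetics, the reserve and any adaptation, and you have no known partial loss of FoF1 to calibrate it against. Your twofold rule describes what you count as a change in drug sensitivity, without setting a limit on enzyme loss. A 1.4-fold fall is also in the direction the other group would predict. The enzyme may well be intact, perhaps because the remaining 15% of the protein suffices, but substantial loss hidden by spare capacity remains possible.

So I'm confident this would not close the question. Before writing back, measure ATPase activity directly in mitochondrial fractions from day-four induced and uninduced cells, normalised to an unrelated mitochondrial marker. Score the oligomycin-sensitive portion, because detached F1 still hydrolyses ATP and could make total activity look normal. If that portion is preserved across your three experiments, you can report the enzyme essentially intact at this depth of knockdown and move on.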